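Red fluorescent vessels run through the windpipe of an Ai65F reporter mouse, even when it lacks the enzyme supposedly required to unlock that fluorescence. Nobody knows why, but the glow can be mistaken for expression of a gene under study. An engineered block needs testing before it counts as absolute.

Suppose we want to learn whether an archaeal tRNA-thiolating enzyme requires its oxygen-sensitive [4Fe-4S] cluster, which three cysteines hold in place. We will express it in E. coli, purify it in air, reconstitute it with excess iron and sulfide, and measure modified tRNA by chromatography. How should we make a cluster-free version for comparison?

Whatever we build must represent absence, and any function that escapes the block will be misassigned. Changing one cysteine would resemble trusting the mouse's genetic lock, though no shared mechanism is implied. A surviving cluster could keep working and so appear unnecessary.

In a thermophilic sulfur insertase, removing one of three ligands leaves near-normal absorbance and about two-thirds activity after reconstitution, probably through refilling of the site. For our enzyme that is only a suspicion, but enough to distrust a single substitution. Build the singles, doubles and triple. Compare their spectra freshly purified and again after reconstitution and desalting, then assay equal amounts. Choose the triple, provided that it remains folded and iron and sulfide analysis supports an empty site.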